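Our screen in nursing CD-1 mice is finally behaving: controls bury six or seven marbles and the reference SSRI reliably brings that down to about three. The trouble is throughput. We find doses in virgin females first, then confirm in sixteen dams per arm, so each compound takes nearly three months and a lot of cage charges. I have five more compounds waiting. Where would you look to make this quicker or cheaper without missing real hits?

I would look first at sharing controls and stopping early for clear failures. Running five compounds against one vehicle group and one reference group takes seven arms instead of as many as fifteen. Make the vehicle group larger, about twice a treatment arm, and spread every treatment across each testing batch.

Then test eight dams per compound, drop those showing essentially no reduction, and take the rest to sixteen. Set that rule beforehand and simulate it with your own data, using the smallest effect you would care about, since a real hit may be weaker than your SSRI. Keep the cutoff lenient.

Next, ask what the virgin stage earns you. It is useful for tolerability and sedation, but using it as an efficacy filter could lose real hits, because a repeated low SSRI dose can reduce burying in dams tested away from their pups while leaving virgins unaffected. That may not extend from C57BL/6J to CD-1 or to your compounds, so find doses in small groups of dams and recheck anything you dropped on virgin data alone. I would cut the virgin stage to a small tolerability study and run it while the dams are pregnant. Buying timed pregnant CD-1s can also save weeks of cage charges, provided a batch reproduces your baseline and SSRI response.

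For acute, short acting compounds, a crossover in dams could save more still, but first check that burying stays stable over repeat tests and lactation days. Whichever design you choose, record locomotion during the test so sedatives do not get through as hits.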